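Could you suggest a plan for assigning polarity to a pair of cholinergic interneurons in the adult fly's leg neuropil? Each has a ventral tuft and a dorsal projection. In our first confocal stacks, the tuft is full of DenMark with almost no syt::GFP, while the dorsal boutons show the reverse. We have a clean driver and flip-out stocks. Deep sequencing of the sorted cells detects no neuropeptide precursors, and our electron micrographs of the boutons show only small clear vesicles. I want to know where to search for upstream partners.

Most people would start by calling the DenMark-rich tuft the input region and the syt::GFP-rich boutons the output region. For your cells, that is the right reading.

It becomes unsafe in peptidergic neurons, where syt::GFP can mainly follow dense-core vesicles. Peptide-filled branches then shine while clear-vesicle synapses elsewhere go undetected, so you would need nsyb::GFP, peptide staining and electron microscopy to interpret a dim arbor. Your cells, however, express no detectable peptide, and their bright boutons hold only clear vesicles. The reporter is therefore showing the relevant pool, and the boutons are a fair positive control for the tuft.

Go ahead with the ordinary mapping.

1. Make single-cell flip-out clones with a membrane marker. Trace each cell completely, so that its partner's axon cannot be mistaken for part of its tuft.
2. Image DenMark and syt::GFP in both compartments, keeping the settings constant between regions. Include animals without the reporters to establish background.
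3. Score discrete syt::GFP puncta within the traced outline. Leave out faint, continuous signal along the primary neurite, which is probably protein in transit.
4. Repeat in several animals to check that the separation is consistent.
5. If it is, report the tuft as predominantly postsynaptic and the dorsal boutons as presynaptic, naming the markers you used.
6. Search for upstream candidates among neurons whose terminals overlap the ventral tuft. Overlap only nominates a partner, so test each promising connection afterward.

You do not need a second vesicle reporter or a new electron microscopy series before beginning that search.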